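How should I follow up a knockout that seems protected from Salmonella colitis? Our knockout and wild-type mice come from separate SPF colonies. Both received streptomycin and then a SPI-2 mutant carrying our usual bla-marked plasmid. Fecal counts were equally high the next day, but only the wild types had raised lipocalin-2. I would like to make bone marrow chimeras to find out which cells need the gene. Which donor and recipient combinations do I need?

Going straight to chimeras could credit your gene with a difference caused by colony microbiota. Streptomycin-treated SPF mice, including wild types, can be fully colonized by a SPI-2 mutant and show hardly any day-one inflammation. Working SPI-1 is no guarantee, so your "protection" may reflect the pretreatment.

Breed littermates from heterozygous parents and repeat the comparison with ampicillin in every group. Check that your strain grows on ampicillin, gavage once with 20 mg of the sodium salt in 50 µL sterile water, wait 24 hours, and give 5 × 10^7 CFU by mouth. In poorly responding colonies, the switch can lift day-one lipocalin-2 by about two orders of magnitude.

That estimate has a narrow evidence base, so test it locally. Wild types should go from little or no lipocalin-2 to well beyond 200 ng/g, with matching cecal pathology.

If knockout littermates remain protected at similar bacterial loads, make all four donor and recipient combinations. If protection vanishes, you have no established phenotype for the chimeras to explain.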